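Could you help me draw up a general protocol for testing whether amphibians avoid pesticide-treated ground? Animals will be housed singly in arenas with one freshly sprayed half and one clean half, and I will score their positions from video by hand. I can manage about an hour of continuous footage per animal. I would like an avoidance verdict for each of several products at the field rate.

Spread that scoring effort across a whole day. On freshly sprayed sand, juvenile common toads spend about half of the first hour on products they clearly avoid over 24 hours. Whether other species or natural soils give the same pattern isn't established, so a short test needs checking in your setup.

Begin with untreated arenas to look for side bias. Then record for about 24 hours, using infrared after dark, and note one position every 15 or 60 minutes. Expect group means within about a percentage point of continuous scoring, at some risk to the significance of borderline effects.

Calculate 100 × treated time / (treated time + clean time) per animal. Test against 50% with a Wilcoxon signed-rank test, controlling the false discovery rate across products.

To justify shorter sessions, run a 24-hour pilot with a product you expect to be avoided, and compare each animal's short-window and full-day values. Similar avoidance in both supports that window for that product and setup. Until you have that evidence, record the full day.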